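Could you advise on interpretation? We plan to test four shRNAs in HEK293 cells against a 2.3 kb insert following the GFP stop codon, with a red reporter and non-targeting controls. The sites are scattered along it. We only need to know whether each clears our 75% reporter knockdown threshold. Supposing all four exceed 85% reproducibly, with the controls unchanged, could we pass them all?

Your design measures candidates at different positions in a long construct, and a score that partly reflects its test setting can misrepresent ability. Here the known tendency is for 1.5–3 kb inserts to understate knockdown, particularly far from GFP, for reasons that remain uncertain. That can spoil a ranking or fail a good hairpin, and is the reason for testing on separate fragments of about 400–650 bp.

It may well be operating in your assay. To change your answer, however, it would have to lift a failing hairpin over the threshold, and it pushes the other way. You are asking only whether each passes, and each would have done so despite any handicap.

So yes, pass all four. Report the values as measured on that reporter, and move on to your normal work with the native transcript. There is no need to reclone anything.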